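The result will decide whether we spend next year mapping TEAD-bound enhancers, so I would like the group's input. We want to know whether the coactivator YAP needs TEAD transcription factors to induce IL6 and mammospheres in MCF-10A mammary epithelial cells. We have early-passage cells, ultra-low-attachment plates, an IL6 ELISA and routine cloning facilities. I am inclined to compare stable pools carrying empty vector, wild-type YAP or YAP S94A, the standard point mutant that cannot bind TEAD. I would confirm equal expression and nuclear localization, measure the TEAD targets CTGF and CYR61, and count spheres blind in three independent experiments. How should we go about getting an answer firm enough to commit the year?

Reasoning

Your comparison would show whether serine 94 matters, but the year depends on whether TEAD matters, so consider how those answers could differ. S94A might fail because it is unstable or stays out of the nucleus, and your expression and localization checks cover that. Sphere counts could also reflect clumping, but blind counts in three experiments, backed by an IL6 measurement that does not rely on counting, make that a minor worry.

A real requirement could be missed if S94A retained enough TEAD binding to work when overexpressed. However, CTGF and CYR61 would then probably rise too, so you would have warning.

The harder problem is that a mutation alters a protein surface, and more than one partner can use that surface. If another transcription factor needs the region around serine 94, the mutant would lose both interactions. It would be equally expressed and nuclear, and would fail to induce CTGF, CYR61, IL6 and spheres. That is exactly what TEAD dependence predicts, even if TEAD has nothing to do with IL6. Your target genes confirm that TEAD activity was lost, but cannot show that nothing else was, and further replicates would repeat the ambiguity. Separating the explanations means leaving YAP intact and removing TEAD.

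I am confident that the mutant alone cannot justify the year, although TEAD may well prove necessary. Keep your three pools and add TEAD depletion in the empty-vector and wild-type YAP cells, using two independent shRNA sets covering the expressed family members, with loss of CTGF and CYR61 induction confirming that depletion is sufficient. Include rescue with an shRNA-resistant TEAD, and express IL6 per viable cell so that poor growth does not pass for lost induction. Commit to the mapping if depletion removes the IL6 and sphere responses and rescue restores them. If both persist while the TEAD targets collapse, an S94A defect points to another partner, and I would hold off on the enhancers.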